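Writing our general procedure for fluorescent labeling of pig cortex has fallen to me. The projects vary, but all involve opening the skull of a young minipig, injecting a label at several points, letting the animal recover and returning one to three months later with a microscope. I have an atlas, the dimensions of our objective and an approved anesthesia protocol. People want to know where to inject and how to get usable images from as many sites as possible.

My instinct is to use the whole opening, but that treats the bone as a fixed frame. A growing pig's skull thickens and reshapes itself, while its brain stays much the same size and tilts within it. Over our waiting period, cortex on the lateral side can disappear under the rim while the midline side remains exposed.

The central instruction must therefore be to inject in the medial half, gaining separation along the front-to-back axis. When the target cannot move, the hole should move so that the target sits medially. Even central sites are not assured.

For the first operation, I will specify a head-up tilt of 30–45 degrees and end-tidal CO2 of 33–35 mmHg to create space. The surgeon tucks a flat, transparent silicone disk 5–10 mm under the cut dura to prevent adhesions, a job for which absorbable collagen is unreliable. The disk is glued to the dura because sutures rip through and unfixed disks drift. Injections pass through it, away from the sagittal sinus and its veins and within reach of the objective. Each is charted against the vessels and measured from the rim. A separate rigid polypropylene ring then lines the hole to slow ingrowth, and the scalp is closed over it to withstand rubbing.

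For the second operation, the surgeon matches the chart, images medial sites first and repeats the measurements. Nobody should record failed expression until they have followed the site's vessels to the rim, enlarged the hole laterally, refastened the disk and checked for fluorescence. If the entire view is opaque, they should look for a membrane beneath the disk, remove it and change the disk.

I will flag that the direction comes from uncontrolled observations over the rostral gyrus of young Yucatans. For other breeds, ages or locations, our paired measurements must confirm it.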